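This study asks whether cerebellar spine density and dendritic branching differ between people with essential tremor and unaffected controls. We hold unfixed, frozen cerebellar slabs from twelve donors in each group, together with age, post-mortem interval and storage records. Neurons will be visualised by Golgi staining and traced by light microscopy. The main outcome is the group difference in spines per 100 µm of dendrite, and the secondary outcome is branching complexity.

These slabs have never been fixed, so self-digestion will resume when they thaw. Conventional room-temperature staining could reveal only about a quarter of the neurons obtainable near 0 °C and would also cost spines. Such losses could hide or mimic a disease effect, and statistical adjustment cannot recover them. All study tissue will therefore be impregnated in ice water.

1. We will prepare and chill Golgi-Cox solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, handling it as toxic material. Silver nitrate variants will be avoided because in the cold they tend to label vessels.
2. Each batch will include both groups. Slabs will be thawed only enough for trimming to 3 mm and immersed without delay.
3. Sealed jars will remain in a dark ice-water bath, with the ice replenished and logged throughout.
4. The solution will be replaced with chilled stock on days 1, 8, 15, 22 and 28.
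5. Impregnation will end on day 30, since shorter cold incubations leave spines and branches incompletely filled.
6. Tissue will spend three days in 30% sucrose before cryosectioning at 100 µm.
7. Spare pieces will be assessed for somata per field, spines per 100 µm and Sholl intersections. Completion will be judged on the last two, because soma counts plateau early.
8. Blinded tracers will sample the same cell type, region and depth in every donor, excluding stained vessels.
9. We will average measurements within each donor and estimate group differences with confidence intervals, adjusting for age and post-mortem interval.

Cold staining may leave distal dendrites unfilled, so our conclusions will concern proximal spines and branching. Any statement about full reach will require a warmer test piece. As the evidence for cold impregnation comes from few replicates, we will first compare iced and room-temperature pieces matched for donor, region and depth.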